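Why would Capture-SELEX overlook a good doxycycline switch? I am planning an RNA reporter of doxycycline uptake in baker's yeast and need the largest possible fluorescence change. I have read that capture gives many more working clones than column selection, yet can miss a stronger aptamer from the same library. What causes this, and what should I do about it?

Poor docking is the probable cause. The missed aptamer hybridises badly to the capture oligonucleotide, likely because its docking sequence lies in a hairpin. Starting rarity and competition may contribute too.

Keep capture, but load equal labelled amounts of a known aptamer with your docking sequence folded inside it and a good capturer onto separate bead portions. If they load similarly, invest in capture. If the folded one loads much worse, try column SELEX alongside, and screen individual clones from late pools even when those pools appear inactive.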